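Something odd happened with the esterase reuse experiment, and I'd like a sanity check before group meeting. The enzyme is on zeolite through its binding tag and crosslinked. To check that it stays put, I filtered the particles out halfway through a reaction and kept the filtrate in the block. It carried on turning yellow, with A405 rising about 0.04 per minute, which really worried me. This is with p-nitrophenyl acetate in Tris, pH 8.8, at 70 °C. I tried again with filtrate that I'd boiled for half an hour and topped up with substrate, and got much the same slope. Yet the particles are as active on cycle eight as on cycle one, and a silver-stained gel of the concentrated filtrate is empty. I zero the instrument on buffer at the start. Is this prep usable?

Yes, it looks usable. p-Nitrophenyl acetate hydrolyses quickly by itself in Tris at pH 8.8 and 70 °C, and zeroing on buffer doesn't correct for that. The boiled filtrate, empty gel and steady reuse all argue against leaching.

Before group meeting:

1. Run substrate in fresh buffer at 70 °C without enzyme. A slope near 0.04 per minute settles it.
2. Subtract that rate from every cycle, since background can mask a decline, and check that the particles clearly beat bare zeolite.
3. For future runs, use phosphate at pH 7 to 7.5 or the more stable p-nitrophenyl butyrate, adding substrate last. Recalibrate if you change pH, because the yellow colour depends on it.

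If the filtrate clearly exceeds the blank, spin out any fines and retest both at 40 °C.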